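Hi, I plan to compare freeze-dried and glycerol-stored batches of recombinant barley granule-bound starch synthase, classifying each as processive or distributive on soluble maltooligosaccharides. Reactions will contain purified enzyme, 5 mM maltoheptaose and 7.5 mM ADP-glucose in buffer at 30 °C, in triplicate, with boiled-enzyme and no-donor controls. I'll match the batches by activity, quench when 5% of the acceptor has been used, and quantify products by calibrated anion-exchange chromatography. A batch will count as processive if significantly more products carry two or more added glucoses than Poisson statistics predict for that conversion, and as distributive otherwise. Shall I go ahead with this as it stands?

At 5% conversion you will have extended 0.25 mM of the maltoheptaose. Poisson statistics give about 0.051 additions per chain, so roughly 2.5% of products should carry two or more added glucoses. There is enough donor for thirty additions per extended chain, so depletion is unlikely to conceal processivity. Longer oligosaccharides in the starting material will show in the boiled control, and contaminating hydrolase or disproportionating activity will show without donor. Calibration takes care of the change in detector response with chain length.

Matching activity compensates for enzyme killed by freeze-drying, and stopping at equal conversion removes any remaining difference in overall rate. Glycerol will enter with one batch, but at ordinary enzyme dilutions it is unlikely to change the product pattern much.

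The difficulty comes when maltooctaose is released and competes for the enzyme again. Your Poisson prediction assumes that it is exactly as good an acceptor as maltoheptaose, whereas starch synthases can discriminate by chain length. At low conversion, the fraction of products extended twice scales almost directly with that preference. A completely distributive enzyme that uses maltooctaose 1.5 times as efficiently would give nearly 4% instead of 2.5%, which precise triplicates could readily declare significant. I don't know the actual preference of your enzyme, and neither control measures it. Strong processivity, with a large share of products multiply extended, would be unmistakable, but your rule gives the same label to any significant excess. It could even separate two equivalent batches because one had tighter replicates.

As written, then, the rule risks calling a distributive enzyme processive. Keep the reactions, but measure each batch's relative specificity constants for maltooctaose and maltoheptaose, and use that ratio, with its uncertainty, to calculate the distributive expectation. Call a batch processive only if it exceeds that corrected value.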